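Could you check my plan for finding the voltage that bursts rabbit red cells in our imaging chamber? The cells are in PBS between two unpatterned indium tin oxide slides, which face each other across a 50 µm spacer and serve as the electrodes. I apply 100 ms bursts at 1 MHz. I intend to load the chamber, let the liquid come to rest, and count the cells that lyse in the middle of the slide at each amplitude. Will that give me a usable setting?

Yes. Resting cells mislead when electrodes lie side by side on one surface, because negative dielectrophoresis in saline moves them to weak-field shelters over the electrode centres. Your facing slides produce a uniform field, so there are no such shelters, and you can test without flow.

Load fresh cells for each amplitude, keep the burst length and scoring delay fixed, and count intact cells before and afterwards. Include an unpowered control and stay well below 50 °C. Use the lowest amplitude that lyses every counted cell in repeated loadings.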